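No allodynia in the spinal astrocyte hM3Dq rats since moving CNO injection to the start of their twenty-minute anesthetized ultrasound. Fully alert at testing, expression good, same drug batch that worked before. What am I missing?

Most likely it's being anesthetized just as CNO takes effect. Touch and movement (Aβ) input during the first minutes of astrocyte Gq activation appears to set the direction of the effect: nociceptive synapses strengthen with it and weaken without it. The astrocytes can still respond, but sensitization isn't induced, so thresholds stay near baseline however alert the rats are by testing. A direct anesthetic action may also contribute.

I'd consider these causes, in order:

1. Dosing under anesthesia is preventing induction. Give CNO after full recovery, about an hour after isoflurane, or scan on a separate day. Let the rats move freely for at least 15 minutes after injection.
2. Analgesia is outlasting sedation. This is especially plausible with ketamine, xylazine or dexmedetomidine, so use isoflurane alone if you can and check thresholds after recovery.
3. The response window has shifted. Scanning may have delayed testing, and cooling can alter drug handling. Keep them at 37°C and test at several times through four hours after injection.

To separate these, run a counterbalanced crossover, about a week apart, with CNO given awake, at anesthetic onset and after recovery, keeping the injection-to-test intervals identical. If only dosing at onset fails, the overlap is responsible. If both anesthetic conditions fail, suspect lingering analgesia. If awake dosing also fails, check the working solution and consider desensitization from repeated dosing.

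Should the ultrasound need to capture CNO's effect, dose awake and confirm allodynia before anesthetizing, bearing in mind that the anesthetic may still alter what the scan shows. Scans taken with your current timing may reflect depressed rather than sensitized transmission.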